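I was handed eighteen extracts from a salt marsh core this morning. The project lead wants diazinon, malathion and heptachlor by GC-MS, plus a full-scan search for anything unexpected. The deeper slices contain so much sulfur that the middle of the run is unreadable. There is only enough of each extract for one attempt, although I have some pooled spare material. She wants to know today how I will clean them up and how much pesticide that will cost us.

My instinct is to rule out copper and tell her it would wreck the malathion. But the losses I am remembering belong to fine powder, and I can use 10–40 mesh granules. With those, my working estimate is a loss of only 10–15% from solvent for all three targets. Tetrabutylammonium sulfite sounds safer, yet it can roughly halve some compounds, and I would never notice that happening to an unknown.

So I will activate high-purity granules using concentrated hydrochloric acid and give them three washes apiece with ultrapure water, then methanol, then dichloromethane. Each vial gets half a teaspoon at a time until the new metal stays shiny, a night in the fridge, and extra copper if the color changes again.

My estimate has little behind it beyond clean isooctane, so the spare pool goes first. I will spike it, treat three portions beside a blank, add internal standard afterward, and divide the amount found, less the native amount, by the amount added. If recovery holds and the peak at m/z 64 and 256 disappears, I will commit the core.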